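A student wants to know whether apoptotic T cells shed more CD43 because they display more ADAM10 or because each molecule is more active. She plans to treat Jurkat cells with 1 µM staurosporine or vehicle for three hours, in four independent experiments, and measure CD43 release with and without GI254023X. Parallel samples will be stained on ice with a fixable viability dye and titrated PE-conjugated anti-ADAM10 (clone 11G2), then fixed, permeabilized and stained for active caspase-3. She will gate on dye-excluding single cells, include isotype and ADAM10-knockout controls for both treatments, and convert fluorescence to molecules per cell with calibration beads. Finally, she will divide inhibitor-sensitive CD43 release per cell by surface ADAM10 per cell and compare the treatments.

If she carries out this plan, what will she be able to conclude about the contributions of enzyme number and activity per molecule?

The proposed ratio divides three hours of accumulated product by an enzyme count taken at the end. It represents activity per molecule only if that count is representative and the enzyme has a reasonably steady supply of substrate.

A short collection interval would help with both, but is she really counting enzyme? The beads report bound 11G2, which tracks ADAM10 only if its epitope is equally accessible on healthy and dying cells. Apoptosis rearranges membrane lipids, and an enzyme that becomes more active may well change its conformation or neighbours. The very activation she wants to detect could therefore alter antibody binding. Isotype and knockout controls measure nonspecific signal, while titration saturates only the sites that can be reached.

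Suppose surface enzyme and release both doubled, but three quarters of the molecules became hidden. She would record half as much ADAM10 working four times as fast, although activity per molecule had not changed.

Given that risk, her plan establishes whether inhibitor-sensitive CD43 release changes, but leaves both contributions undetermined. She needs a surface measurement that does not depend on this native epitope. I would sort intact apoptotic and healthy cells, biotinylate their surfaces on ice, and blot the captured protein for mature ADAM10 under denaturing conditions before calculating any ratio.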